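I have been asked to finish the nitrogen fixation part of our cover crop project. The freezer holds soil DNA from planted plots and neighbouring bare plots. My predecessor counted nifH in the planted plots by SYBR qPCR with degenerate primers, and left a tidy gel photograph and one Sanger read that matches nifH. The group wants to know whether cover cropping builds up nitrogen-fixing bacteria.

The customary move would be to accept those checks and assume the primers can only undercount. That overlooks everything else degenerate primers amplify. SYBR reports any double-stranded product, unrelated fragments can share the band, and many individually rare sequences can vanish behind a readable Sanger trace. Most of the distinct sequences might not be identifiable as nifH.

I therefore need deep sequencing of products from high, low and bare plots, with adapters on the whole primer mixture. Bare soil supplies my baseline, although it will contain real nifH too. I will cluster the filtered reads at about 97% identity, search a general nucleotide database, and check candidates in a tree with verified nifH and its relatives.

For each sample, f is target reads divided by all filtered reads, calculated with and without unresolved reads as target. Does the planted soil exceed the baseline once I multiply copies by f? This only tests sensitivity, since library preparation shifts proportions. If f is low or an apparent difference disappears, I will redesign the primers. Meanwhile, I will label the counts as apparent and possibly inflated.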